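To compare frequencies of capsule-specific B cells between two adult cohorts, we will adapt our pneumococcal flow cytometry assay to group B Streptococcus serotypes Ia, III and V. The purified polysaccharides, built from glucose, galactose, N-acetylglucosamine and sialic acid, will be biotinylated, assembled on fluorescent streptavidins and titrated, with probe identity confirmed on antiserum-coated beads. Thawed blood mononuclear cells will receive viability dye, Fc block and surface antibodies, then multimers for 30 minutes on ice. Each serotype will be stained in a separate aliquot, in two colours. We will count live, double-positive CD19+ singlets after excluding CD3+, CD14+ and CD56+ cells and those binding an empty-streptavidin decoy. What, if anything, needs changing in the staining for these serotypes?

A B cell whose antigen receptor recognizes the capsule should bind both colours and ignore empty streptavidin. What else would do that? Cells binding a fluorophore or streptavidin are handled by the two colours and the decoy, and dead cells and Fc binding are covered too. But anything that binds the sugar itself would pass every gate.

That matters here because these capsules carry terminal sialic acid, which the usual pneumococcal probes lack, and leukocytes have Siglecs that recognize it. CD22 is the obvious one on B cells, but it strongly prefers α2,6 linkages and these capsules are α2,3-linked, so it's an unlikely culprit. Excluding monocytes and NK cells removes the main carriers of Siglec-7 and Siglec-9. However, B cells can express others, including Siglec-10 and Siglec-5, which can accept α2,3 linkages, and those cells stay in our gate.

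Would such weak binding count? The cells' own sialic acids partly mask these receptors, but a multimerized repeating polymer has great avidity, and ice won't prevent binding. With true cells perhaps around one in ten thousand, a tiny unmasked subset could rival them. Siglec expression also varies with B cell state, so the cohorts could differ without any difference in capsule-specific cells.

The beads only establish probe identity, and separate aliquots hide any cell that binds all three serotypes. Competing with the same unlabelled capsule wouldn't settle it, since that blocks both kinds of binding. Removing the sialic acid would alter epitopes we want, particularly on type III. So the risk is unmeasured, but the current panel can't reveal it, whereas blocking the lectins should leave antigen receptors free.

I'd add blocking antibodies against Siglec-5/14, Siglec-9 and Siglec-10 before the multimers. Before committing cohort samples, stain a few donors from each cohort with and without that block, pairing different serotypes in the same tube. Proceed once the blocked samples show distinct single-serotype populations with little indiscriminate binding.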